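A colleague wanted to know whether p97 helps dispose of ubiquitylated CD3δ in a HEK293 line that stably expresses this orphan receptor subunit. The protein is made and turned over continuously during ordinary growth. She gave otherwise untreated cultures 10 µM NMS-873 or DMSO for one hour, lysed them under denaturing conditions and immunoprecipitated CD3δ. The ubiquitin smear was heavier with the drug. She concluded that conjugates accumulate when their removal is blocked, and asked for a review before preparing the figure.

Her design is appropriate, and the ordinary interpretation holds.

An hour with a p97 inhibitor can mislead when it precedes a stimulus that calls for a sudden wave of new ubiquitylation. Like a proteasome inhibitor, the drug can suppress that wave, probably because too much ubiquitin is already committed to other proteins. Reports of this are mixed, so she should check pretreatment against vehicle if she ever studies a triggered response.

Her present experiment has no trigger. CD3δ is being ubiquitylated all the time, including at the moment the drug arrives, and blocking removal lets those conjugates collect. This is a standard use of the inhibitor, and she has no reason to change its timing.

She can finish the figure as follows.

1. Repeat the same treatment in independent cultures, matching cell density and DMSO concentration.
2. Keep the denaturing lysis, which prevents ubiquitylated binding partners from contributing to the smear. Include a deubiquitylase inhibitor, and dilute the detergent before adding antibody.
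3. Process cells that lack CD3δ in parallel to establish the background of the pulldown.
4. Probe the recovered material for both ubiquitin and CD3δ, keeping exposures within the linear range.
5. Measure the same molecular weight window in every lane, subtract background, and divide the ubiquitin signal by the recovered CD3δ signal. This matters because blocking disposal can also increase the amount of protein recovered.
6. Express each ratio relative to its matched DMSO sample, and plot the individual replicates beside a representative blot and its inputs.

If the increase is reproducible, she can report that p97 inhibition causes ubiquitylated CD3δ to accumulate, consistent with a role for p97 in its clearance.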